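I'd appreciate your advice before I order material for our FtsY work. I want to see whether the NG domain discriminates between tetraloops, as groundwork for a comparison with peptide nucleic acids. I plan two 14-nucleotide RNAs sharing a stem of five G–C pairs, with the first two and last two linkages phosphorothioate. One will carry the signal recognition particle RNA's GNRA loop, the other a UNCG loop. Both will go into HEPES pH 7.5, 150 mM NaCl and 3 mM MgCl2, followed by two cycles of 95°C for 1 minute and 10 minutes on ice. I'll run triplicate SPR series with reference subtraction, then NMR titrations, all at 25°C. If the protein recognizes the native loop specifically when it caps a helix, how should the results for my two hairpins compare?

A stem of five G–C pairs capped by either a GNRA or a UNCG tetraloop makes a very stable hairpin, and heating followed by rapid cooling favours that fold. The two loops present different shapes and hydrogen-bonding groups on the same helix, so a protein that reads the loop can distinguish them, while one that simply binds the backbone should treat them much alike.

Each phosphorothioate replaces a non-bridging oxygen with sulfur, and it is reasonable to ask whether four of them could alter the fold. They typically lower the melting temperature by roughly a degree or less per linkage, whereas these hairpins should melt somewhere above 70°C. Yours also sit at the open end of the stem, away from the loop and its closing pair. Both RNAs will remain folded at 25°C with their normal loop structures, and any extra protein affinity contributed by the sulfur is shared between them.

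If the NG domain recognizes the native loop as you suppose, the GNRA hairpin should bind more tightly than the UNCG hairpin. In SPR, it should give a reference-subtracted response at lower concentrations, with a lower dissociation constant if your series approaches saturation. The UNCG hairpin should give a weaker response or none. The size of that difference cannot be predicted in advance, and weak binding with fast kinetics would be best analysed from the steady-state responses.

In the NMR titrations, the GNRA hairpin should produce progressive shifts or broadening at the interface. That means the loop and nearby stem resonances if you observe the RNA, or a localized patch of residues if you observe labelled protein. The UNCG hairpin should cause smaller changes at matched concentrations, and the stem imino signals should persist in both.

You can order the pair as designed, and it will give you a sound RNA baseline for the peptide nucleic acid comparison.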